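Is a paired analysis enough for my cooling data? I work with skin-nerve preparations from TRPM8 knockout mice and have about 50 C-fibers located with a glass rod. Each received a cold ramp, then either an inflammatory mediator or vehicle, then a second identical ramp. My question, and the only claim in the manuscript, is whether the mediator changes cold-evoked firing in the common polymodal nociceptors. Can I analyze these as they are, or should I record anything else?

You can analyze them as they are. Rod-based sampling causes trouble when someone uses it to describe all the cold sensitivity left in a knockout, or to argue that two genotypes retain the same set of cold fibers. Fifty units can omit a scarce class that fires intensely, including one that is mechanosensitive. For those claims, you would also search every genotype with ice held above warm skin.

Your claim concerns common polymodal nociceptors, which a rod finds readily, and each fiber is compared with itself. An unsampled rare class would not alter what the mediator did to those cells, so an ice search would use more animals without helping to answer your question.

For each polymodal unit, subtract the spike count during the first ramp from the count during the second. Compare those differences between mediator and vehicle, allowing for units that came from the same mouse. The vehicle group accounts for changes caused by repeated cooling. Keep initially cold-silent units in the analysis, since they may become responsive, and name the fiber type in your conclusion.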